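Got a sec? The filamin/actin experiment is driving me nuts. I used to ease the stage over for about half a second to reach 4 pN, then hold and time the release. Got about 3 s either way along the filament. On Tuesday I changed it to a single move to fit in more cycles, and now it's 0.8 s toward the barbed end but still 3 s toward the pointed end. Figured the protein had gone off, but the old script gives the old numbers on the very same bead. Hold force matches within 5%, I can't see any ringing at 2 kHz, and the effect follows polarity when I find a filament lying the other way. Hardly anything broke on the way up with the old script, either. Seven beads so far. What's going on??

It looks like the bond remembers how it was loaded. My bet is that the slow ramp lets filamin settle into a stronger grip, while a sudden barbed-end pull catches it in a weaker one. Pointed-end loading either strengthens it quickly or doesn't need to. Your controls argue against bad protein or a simple stage asymmetry, and with so few ramp failures, the old script wasn't just weeding out weak bonds.

There are three versions worth separating, likeliest first:

- Gentle force drives the strengthening. Step to 1 or 2 pN toward the barbed end, hold for half a second, then jump to 4 pN. Getting 3 s back, when an unloaded wait doesn't do it, would point here.

- The bond just needs time. Your new script also removed half a second of ageing. Wait that long at zero load after binding, then make the single move. If that rescues it, the bond matures without force. This is less likely if bonds already sit around before you pull.

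- The fast move delivers a brief jolt that the bond only minds in one direction. A 2 kHz record could miss it, though stages are usually too slow for that. Record a few moves at 20 kHz or more, and round the step off over 10 to 20 ms if you see a spike.

Interleave the two pause protocols with your old and new scripts on each bead, in both directions, aiming for about 100 events per condition overall. Start every clock on reaching 4 pN and compare survival curves. Two states should show up as changing proportions of short and long events.

If neither pause helps, sweep the ramp through 5, 20, 100 and 500 ms. The recovery gives you the timescale, and the shortest ramp that restores 3 s buys back some throughput.

Meanwhile, use the old script for comparisons with earlier data, and keep Tuesday's results separate. Directionality that depends on loading history may be your most interesting finding.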